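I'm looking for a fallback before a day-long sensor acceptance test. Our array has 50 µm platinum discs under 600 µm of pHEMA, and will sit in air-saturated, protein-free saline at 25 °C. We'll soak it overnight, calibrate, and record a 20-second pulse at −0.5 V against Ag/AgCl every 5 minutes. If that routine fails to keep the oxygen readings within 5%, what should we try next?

Best answer: Before rebuilding anything, count how often the test exercises the thing being tested. A device that runs a reaction to produce each number may be left slightly different every time. A stability test can then create the very instability that it reports.

Yours applies 288 pulses. On this type of electrode each adds roughly 0.1% to the current magnitude, conceivably because reactive intermediates change the gel. That predicts nearly 30% of apparent extra oxygen, and you might discard a usable array. Repeat the air-saturated calibration afterward: a gain would point to pulsing, whereas fouling gives a loss.

The next thing to try is far fewer pulses. Five minutes may let oxygen return, but that doesn't make the response stable. Daily growth runs from about 3% with hourly readings to about 65% with readings every 2 minutes. Estimate the shortest interval as drift per pulse times duration, divided by tolerance: 0.1 × 1,440 / 5, or about 30 minutes. This is only a rough guide, so test three fresh sensors at 30 minutes and three hourly for the whole day. Don't rescue the fast data by subtracting one common trend, since heavily pulsed sensors spread apart. If the half-hourly group approaches your limit, use hourly readings.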